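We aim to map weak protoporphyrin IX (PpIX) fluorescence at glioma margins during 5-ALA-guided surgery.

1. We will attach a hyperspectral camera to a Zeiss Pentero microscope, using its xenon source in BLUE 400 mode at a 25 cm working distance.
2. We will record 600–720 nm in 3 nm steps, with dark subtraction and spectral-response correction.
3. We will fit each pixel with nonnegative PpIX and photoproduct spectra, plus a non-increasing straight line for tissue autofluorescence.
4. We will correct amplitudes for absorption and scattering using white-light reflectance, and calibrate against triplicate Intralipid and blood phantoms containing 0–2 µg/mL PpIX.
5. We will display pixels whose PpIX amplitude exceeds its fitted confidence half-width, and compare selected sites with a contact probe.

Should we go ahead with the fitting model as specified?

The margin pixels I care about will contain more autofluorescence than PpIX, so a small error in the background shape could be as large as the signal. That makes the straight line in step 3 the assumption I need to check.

Must the background really fall? Autofluorescence generally does over this range, but the camera records everything returning from the field. The excitation here is a white xenon lamp behind a blue filter, and no filter blocks perfectly. Any red light that escapes will reflect from brain far more efficiently than blue light is converted into fluorescence. It could therefore dominate a weak pixel and tilt its background upward, especially as haemoglobin absorbs less at longer wavelengths. It is real light, absent from a dark frame, so our corrections will not remove it.

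In such a pixel, the best the constrained line could do is lie flat. The leftover rise would distort the fitted amplitudes and inflate the confidence half-width, so step 5 could hide real margin fluorescence.

I would change step 3 before going ahead, allowing a positive or negative slope while keeping the fluorophore amplitudes nonnegative. That costs little where the background does fall. As a check, I would fit the PpIX-free phantoms both ways and look for a rising residual that disappears when the constraint is lifted.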